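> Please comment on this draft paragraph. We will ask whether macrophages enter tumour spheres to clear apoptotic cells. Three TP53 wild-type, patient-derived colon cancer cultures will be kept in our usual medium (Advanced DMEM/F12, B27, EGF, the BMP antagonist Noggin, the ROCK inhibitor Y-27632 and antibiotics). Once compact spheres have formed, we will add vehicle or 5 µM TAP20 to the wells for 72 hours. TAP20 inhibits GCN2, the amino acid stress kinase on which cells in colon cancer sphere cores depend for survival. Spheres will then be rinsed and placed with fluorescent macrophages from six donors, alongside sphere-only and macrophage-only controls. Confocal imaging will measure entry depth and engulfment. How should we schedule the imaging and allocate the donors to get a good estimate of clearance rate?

A clearance rate requires a supply of apoptotic cells when the macrophages arrive, so the schedule depends on what the 72-hour treatment produces.

Direct inhibition of macrophage GCN2 is one possible problem, but rinsing should remove most TAP20. Rich medium might reduce the need for GCN2, but compact cores can remain starved, and their dependence is given. Wild-type TP53 makes apoptosis plausible, although loss of a survival pathway does not establish how cells die.

The medium raises a harder objection. TAP20 is added to the existing wells, so Y-27632 remains throughout treatment. This inhibitor is routinely included to suppress apoptosis after dissociation. That protection need not extend to amino acid stress, but ROCK1 also has a known role downstream of caspases, driving blebbing and fragmentation into apoptotic bodies. The spheres could therefore contain fewer apoptotic cells, or corpses that are packaged and engulfed abnormally. Rinsing cannot undo three days of altered death, and the vehicle controls share the same medium. Weak entry or uptake could then be blamed on macrophages when the cause lies in their targets. Noggin might also favour survival, but its link to corpse formation is less direct and the cultures may need it, so it should stay.

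Interference by Y-27632 is a credible risk of uncertain size, and labs' results on whether it blocks this death are mixed, but established spheres usually tolerate its removal. The paragraph should specify washing it out once spheres are compact, about a day before TAP20, and omitting it thereafter. Before donor cells are committed, a sphere-only time course at 24, 48 and 72 hours should confirm that TAP20 raises core cleaved caspase-3 in intact spheres from each culture.

Macrophages should then be added as apoptosis rises. All six donors should meet all three cultures under both treatments, with several spheres averaged per combination. A reasonable schedule is imaging every 20 minutes for 12 hours, then at 24 and 48 hours for depth. Clearance should be reported from the continuous period as engulfments per available apoptotic cell per hour, paired within donor and culture.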